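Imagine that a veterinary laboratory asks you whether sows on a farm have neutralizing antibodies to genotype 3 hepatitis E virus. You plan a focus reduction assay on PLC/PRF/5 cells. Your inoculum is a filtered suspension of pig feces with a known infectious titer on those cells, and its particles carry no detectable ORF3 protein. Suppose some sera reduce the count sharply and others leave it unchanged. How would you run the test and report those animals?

Ask where the particles came from. Hepatitis E virus harvested from PLC/PRF/5 supernatant wears a quasi-envelope, and that holds even for an ORF3 knockout. The membrane keeps antibodies off the capsid and makes good sera look negative, which is why such stocks are stripped with deoxycholate. The absence of ORF3 alone therefore tells you little.

But our inoculum comes from feces. Virus shed by that route has been exposed to bile, and it is nonenveloped. Its capsid is already open to antibodies. The PLC/PRF/5 cells in this experiment are only the targets, and they meet the virus after the serum does. So we run the ordinary assay.

First, heat-inactivate the sera as you normally would, and prepare fourfold dilutions in medium. Second, dilute the inoculum according to its infectious titer, so that every well will receive the same countable number of focus-forming units. Third, combine equal volumes of virus and diluted serum, with your customary positive serum, negative serum and uninfected wells on the plate. Give the mixtures their usual incubation, typically an hour at 37°C, so that the antibodies can bind.

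Fourth, transfer the mixtures to the cells and culture them for your standard interval. Fifth, fix the cells, stain for capsid protein and count foci. Sixth, divide each count by the mean count with negative serum and subtract the result from one. That gives you the fraction neutralized, and the titer is the reciprocal of the highest dilution that removes at least half the foci.

Now, what about the sera that leave the count unchanged? Their antibodies had free access to the capsid, so take the reading at face value. Use the fecal inoculum as it is, give titers for the sows whose sera reach 50% reduction, and report the others as having no detectable neutralizing activity at the lowest dilution tested.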